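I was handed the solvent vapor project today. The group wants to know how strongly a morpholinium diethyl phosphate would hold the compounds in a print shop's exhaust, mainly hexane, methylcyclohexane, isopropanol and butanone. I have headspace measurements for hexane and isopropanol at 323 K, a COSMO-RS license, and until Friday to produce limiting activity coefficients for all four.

My instinct is to use BP-TZVPD-FINE throughout, but with this anion it could inflate hexane about tenfold. I'll reserve it for alcohols, ketones and ethers, where it usually wins. For my hydrocarbons, cheap BP-SVP-AM1 should land nearest, though low, and BP-TZVP would undershoot further.

Experience elsewhere is mixed, so I need my own check. I'll run all three with matching input files, put γ∞ on the ion-pair basis, and pick each family's level by the smallest root mean square of ln(predicted/measured). With just two measured solutes, I'll call that choice provisional.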